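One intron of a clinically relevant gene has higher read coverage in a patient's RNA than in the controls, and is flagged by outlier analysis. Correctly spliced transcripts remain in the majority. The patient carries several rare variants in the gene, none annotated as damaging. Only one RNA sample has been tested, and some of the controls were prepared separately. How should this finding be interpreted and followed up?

Treat this as possible partial intron retention that is not yet evidence of pathogenicity. With one sample and separately prepared controls, the likeliest cause is a difference in handling or library preparation that changes the amount of pre-mRNA or DNA. A real defect remains plausible, since a normal allele and nonsense-mediated decay can keep correct transcripts in the majority.

1. Compare against controls from the same batch. Raised intronic coverage across many genes suggests a preparation effect, while intergenic reads suggest DNA contamination.
2. Inspect the intron in IGV. Full retention gives coverage throughout, on the correct strand, with reads crossing both boundaries. A localised block suggests a cryptic splice site, pseudoexon, overlapping transcript or mismapped repeat.
3. Check heterozygous markers in the retained reads. Retention from one allele is the strongest quick evidence for a cis-acting variant, whereas equal contributions favour technical or physiological causes unless both alleles are affected.
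4. Reassess and phase the rare variants, including synonymous ones, using SpliceAI and their positions relative to the splice sites. Routine annotation often misses these effects. Branchpoint variants can cause retention yet score zero in SpliceAI, so use BPHunter to check separately for changes at this intron's branchpoints or the two bases upstream. Also flag any new AG between the branchpoint and natural acceptor.
5. Repeat on a fresh, DNase-treated sample alongside at least three matched controls, quantifying retained and spliced junctions by RT-qPCR with minus-RT reactions.

If retention does not replicate, set it aside. If it does and is allele-specific, inhibit decay in cultured cells to estimate its true extent, test the candidate in a minigene, and check that the consequence fits the phenotype and inheritance.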